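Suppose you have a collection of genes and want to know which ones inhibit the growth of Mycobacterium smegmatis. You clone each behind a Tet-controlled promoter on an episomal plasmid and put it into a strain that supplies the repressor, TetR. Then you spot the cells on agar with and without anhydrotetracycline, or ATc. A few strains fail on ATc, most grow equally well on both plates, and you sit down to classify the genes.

Every cell on those plates contains TetR. ATc does not necessarily lift repression fully, so a protein may never reach the amount needed to inhibit growth. Adding inducer or weakening repressor expression may still leave you short.

So test every construct without TetR too. Electroporate equal amounts into one batch of repressor-free cells, including empty vector, a known inhibitor and a no-DNA control. Transform the same preparations into TetR cells without ATc, where normal yields rule out poor DNA. Within each host, divide the construct's colonies per microgram by the empty vector's.

You might object that an inhibitor will give hardly any transformants. That loss is your measurement. Expect roughly a thousandfold drop or more, whereas other constructs can drop about tenfold. Start with a ratio cutoff near 0.01. It rests on limited evidence, so adjust it to the scatter of independent repeats.

Call a gene inhibitory if either test is reproducibly positive. If it transforms and grows normally in both, and the repressor-free transformants carry an intact promoter and insert, call it non-inhibitory at the expression achieved.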